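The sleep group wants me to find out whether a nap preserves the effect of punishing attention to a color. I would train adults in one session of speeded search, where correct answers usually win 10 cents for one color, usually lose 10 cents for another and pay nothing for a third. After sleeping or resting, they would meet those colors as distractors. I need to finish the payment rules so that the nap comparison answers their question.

I'll leave misses free, signal them with a beep or "Too Slow", and always present the color with the fewest correct answers. Making misses costlier than hits would reward attending, so the nap would follow the wrong lesson. In single-session color search with this feedback and these stakes, people average around two-thirds correct on the losing color despite a late decline.

That color then distracts no more than a trained neutral one, possibly because its cost is weakly learned. I'll pilot the entire training and book naps once people keep responding and their behavior or answers show they learned the loss.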